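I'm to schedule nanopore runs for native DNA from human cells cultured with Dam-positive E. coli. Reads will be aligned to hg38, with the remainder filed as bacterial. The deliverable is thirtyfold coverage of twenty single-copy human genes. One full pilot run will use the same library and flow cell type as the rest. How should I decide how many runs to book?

The obvious worry is that bacterial load varies between preparations, but every run uses one library.

What catches my eye is a fraction named by elimination, which swells with anything the removal misses. In detergent extraction of plasma, decanting can similarly leave a lower watery layer that gets counted as extract. My "bacterial" file will probably contain human repeats. If I assembled it, I could get false plasmids and tangled contigs, and would want to select for Dam 6-methyladenine first.

But that harm requires using the remainder as a measure or source of bacterial DNA. My number comes directly from reads aligned to unique human genes, and relabelling the remainder wouldn't change it. I'll align as usual, without methylation selection, divide thirty by the pilot's coverage of those genes, and round up to get the total number of runs.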